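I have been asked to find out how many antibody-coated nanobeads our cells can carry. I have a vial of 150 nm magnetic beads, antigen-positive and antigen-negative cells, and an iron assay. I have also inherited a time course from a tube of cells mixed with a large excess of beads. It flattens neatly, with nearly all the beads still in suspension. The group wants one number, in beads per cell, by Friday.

I could fit b(t) = A(1 − exp(−kt)) and hand over A, but that might be only a third to a half of capacity. The leftover beads shouldn't reassure me. If only a minority bind well, those can run out while the cells still have room, and waiting longer won't help much. What I need is fresh beads, repeatedly.

I'll put a million cells in 100 µL of cold PBS with BSA and add 70,000–200,000 beads per cell. After 30 minutes at 4°C, mixing every 10, I'll spin at 300 × g for 10 minutes, discard the supernatant and resuspend with new beads. Parallel tubes will get one to five rounds, then two washes and the iron assay, against bead standards containing cells. The negative cells must go through every round too, since nonspecific binding accumulates.

My number is the level where another round adds nothing, probably around round three. The explanation is unproven, and rounds also add dose and time, so I'll include one incubation matched for both. If fresh beads add nothing, the inherited plateau stands.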